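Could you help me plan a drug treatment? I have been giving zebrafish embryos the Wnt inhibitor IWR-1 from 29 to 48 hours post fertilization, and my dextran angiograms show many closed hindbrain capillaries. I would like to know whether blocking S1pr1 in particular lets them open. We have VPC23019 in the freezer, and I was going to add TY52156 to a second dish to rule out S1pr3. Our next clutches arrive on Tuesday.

Make TY52156, at 100 µM, your S1pr1 blocker. Despite its mammalian S1PR3 label, it appears selective for S1pr1 in zebrafish, so your intended control would hit your target. Reserve VPC23019, at 50 µM, for broad blockade, since it seems to inhibit S1pr2, S1pr3a and S1pr5a too.

The evidence is thin, so use Tuesday's clutches to check. Overexpress those four receptors individually by injecting mRNA at the one-cell stage, give antagonist or vehicle from 5.5 to 24 hours, and count abnormal embryos. Proceed with whichever drug and dose rescue the s1pr1 group alone.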